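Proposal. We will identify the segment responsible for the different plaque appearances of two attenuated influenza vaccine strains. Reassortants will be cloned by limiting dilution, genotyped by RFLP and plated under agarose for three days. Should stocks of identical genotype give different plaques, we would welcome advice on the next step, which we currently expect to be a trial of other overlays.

Review. "Identical" here means matching at a handful of markers after an isolation step that doesn't guarantee a single ancestor. Samples that match in this sense can still differ in minority members and in everything the markers skip. Two of your stocks could thus disagree for genetic reasons, and you would blame the overlay or wrongly reject a segment.

Reassortants prepared this way can contain both parents' versions of a segment, plainly enough for Sanger sequencing, probably because several particles seeded the well and the digest missed one version. They often carry amino acid changes as well.

I would first sequence every segment of the discordant stocks, at the passage plated, alongside the parents. Look in the raw traces for double peaks at several distinguishing sites. Then pick several plaques from each, and genotype and replate them. Assign a segment only when appearance follows it across verified clones.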